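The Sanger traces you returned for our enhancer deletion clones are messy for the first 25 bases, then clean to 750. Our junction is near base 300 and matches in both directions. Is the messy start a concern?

No, that's normal. The first 20 to 40 bases of a Sanger read are usually messy because the shortest fragments resolve poorly in the capillary. Your junction at base 300 is well inside the clean region and matches in both directions, so you can trim the start and carry on without resequencing.

If you're calling the clones homozygous and haven't already checked, run a PCR with a primer inside the deleted region, using parental DNA as a positive control. The shorter deletion product can outcompete an intact allele, so a clean junction read alone doesn't establish that every copy is deleted.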